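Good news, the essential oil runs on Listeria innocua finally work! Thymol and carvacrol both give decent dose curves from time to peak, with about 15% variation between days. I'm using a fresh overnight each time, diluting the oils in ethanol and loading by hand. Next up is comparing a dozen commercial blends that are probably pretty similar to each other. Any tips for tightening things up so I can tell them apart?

That's good to hear! The biggest gain will come from comparing blends within the same run, each relative to a thymol reference and an ethanol control, so that much of the daily variation cancels.

- Standardise the inoculum, because time to peak depends directly on it. Use single-use frozen aliquots with a fixed preculture time, adjust by OD, and fill every ampoule from one inoculated batch at about 100,000 CFU/mL.
- Limit oil losses. Make stocks by weight in glass, dose below the liquid surface last, and cap each ampoule immediately. Keep fill volumes identical.
- Match the ethanol in every ampoule, at 0.5% or less.
- Randomise loading order and channel, and measure time from inoculation.
- After a range-finding run, use four or five doses about 1.4-fold apart, and compare the concentration that delays the peak by a set amount, such as 50%. If peaks flatten, use time to a fixed power threshold.

Aim for at least three independent days per blend, with day as a block in the analysis. If they won't all fit, rotate the groupings and keep the reference in every run.

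It's also worth entering one blend twice under different codes, prepared separately. The gap between those two gives you a feel for the noise, and some blends may really be too close to rank.

If blends tie, overlay their plots of heat flow against cumulative heat, which removes the delay and can show differences in later growth phases. It may not separate oils, so trust only differences that repeat and exceed the gap between your coded duplicates.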